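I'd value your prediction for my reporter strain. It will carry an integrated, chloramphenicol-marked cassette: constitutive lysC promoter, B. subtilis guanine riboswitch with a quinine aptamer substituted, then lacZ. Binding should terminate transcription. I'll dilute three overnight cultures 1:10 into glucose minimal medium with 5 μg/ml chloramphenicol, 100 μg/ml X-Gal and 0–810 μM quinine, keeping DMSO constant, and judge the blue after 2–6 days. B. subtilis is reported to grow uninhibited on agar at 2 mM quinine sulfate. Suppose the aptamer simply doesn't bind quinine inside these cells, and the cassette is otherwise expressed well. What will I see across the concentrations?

Without binding, I have no route from quinine to termination, so I ask what else could fade the blue and fool me. A constant DMSO level would not reveal quinine's own effects on growth or the reporter.

Quinine can disturb membranes, and liquid minimal medium may be less forgiving than agar. Still, 2 mM quinine sulfate ordinarily supplies about 4 mM quinine, roughly five times your highest dose. A 1:10 inoculum needs only three or four doublings to regain its density, and it has days to do so. I also see no good reason to expect strong β-galactosidase inhibition at these concentrations.

The colour accumulates, too, and a well-expressed enzyme should convert much of the available X-Gal over that period. Quinine would therefore need to cause a large, sustained loss of activity to make a visible difference, which seems unlikely. The same saturation could hide weak real regulation, but you have supposed there is none.

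I expect all three cultures to turn about equally blue from 0 to 810 μM, deepening with time and showing no consistent dose-dependent fading. Any slight early lag at the top dose should largely disappear by the time you score them.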